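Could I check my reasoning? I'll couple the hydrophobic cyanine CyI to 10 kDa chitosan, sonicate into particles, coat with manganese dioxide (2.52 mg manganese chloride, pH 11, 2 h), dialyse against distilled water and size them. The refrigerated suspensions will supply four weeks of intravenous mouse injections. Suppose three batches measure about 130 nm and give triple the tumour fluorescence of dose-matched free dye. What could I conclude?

Your size measurement comes at the start of four weeks of use, so the first thing to weigh is whether the particles change in the fridge. At an assumed 1 mg/mL, you would have roughly a trillion particles per millilitre, each meeting another about once a second or faster. A suspension with little barrier to sticking would therefore clump during dialysis, well before you measured 130 nm in three batches. Four weeks is only some 15 to 30 times longer than a typical dialysis, so slow drift remains possible, but cold, nearly salt-free water favours stability. The dye is covalently attached, and your manganese chloride provides roughly 13–20 µmol of manganese, depending on hydration, or at most 1–2 mg of oxide. Dissolving that needs comparable amounts of reductant and acid, which distilled water cannot supply. Storage is unlikely to change the particles enough to create a threefold advantage.

The other question is how faithfully fluorescence tracks dye. Manganese dioxide and close packing quench cyanines, while tumour acidity and millimolar intracellular glutathione can remove the coat and restore emission. Free hydrophobic dye can also self-quench, although plasma albumin, at roughly 0.5 mM, should comfortably exceed the injected dye concentration and disperse much of it. To explain your whole result, particle-derived dye would have to be three times brighter per molecule than that protein-bound dye. Residual quenching makes equal or lower brightness more likely.

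You could reasonably conclude that the preparation reproducibly gives particles of about 130 nm and improves tumour delivery of CyI, with triple the fluorescence at the time imaged. The exact ratio of dye amounts would need tissue extraction, and the result does not separate longer circulation from better retention. Sizing a leftover aliquot at week four would document shelf life, but I see no reason to change your plan.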